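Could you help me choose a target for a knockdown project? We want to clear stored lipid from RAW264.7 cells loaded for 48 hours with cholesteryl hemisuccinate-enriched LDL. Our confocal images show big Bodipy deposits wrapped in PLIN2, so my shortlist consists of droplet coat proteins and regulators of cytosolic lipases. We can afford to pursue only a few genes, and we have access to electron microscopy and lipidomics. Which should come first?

Find out where the lipid is before ordering anything. Your shortlist assumes cytosolic droplets, but with this cargo PLIN2 can wrap deposits that other evidence places in endolysosomes. Cytosolic lipases would have no direct access to that lipid.

1. Repeat the loading alongside acetylated LDL, which makes true droplets, and native LDL as a baseline. Keep serum present, because native LDL otherwise loads these cells heavily. Monitor viability, since the hemiester is toxic.
2. Stain the same cells for Bodipy, PLIN2 and LAMP-2. This matters most, because you need to test the very deposits that carry PLIN2.
3. Draw intensity profiles through them in single confocal slices. LAMP-2 peaks flanking the lipid indicate an endolysosome, even with a perfect PLIN2 coat. Choose a ring threshold that leaves the acetylated LDL droplets negative.
4. Score a droplet only where PLIN2 is present and a LAMP-2 ring is absent. Per cell, divide each class's summed volume by total Bodipy volume. Report double-positive and unresolved deposits separately, and treat large size only as a clue.
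5. Confirm by electron microscopy. Loaded endolysosomes have a bilayer around dense contents, whereas droplets have a monolayer.
6. Measure the ratio of cholesteryl linoleate to cholesteryl oleate in your input particles and all cell groups. Unprocessed lipid stays rich in linoleate, while hydrolysis and re-esterification shift it toward oleate.
7. Chase for 96 hours without particles. Droplets should be substantially depleted, while trapped lipid should persist.

If most of the volume is endolysosomal, build your shortlist around lysosomal hydrolysis and cholesterol export. If it is mostly in droplets, keep your present list.

The concern rests on one cell line, high doses of one hemiester and separate stains for the two markers. Other labs have had mixed results, so let your own co-stain and checks decide the target.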